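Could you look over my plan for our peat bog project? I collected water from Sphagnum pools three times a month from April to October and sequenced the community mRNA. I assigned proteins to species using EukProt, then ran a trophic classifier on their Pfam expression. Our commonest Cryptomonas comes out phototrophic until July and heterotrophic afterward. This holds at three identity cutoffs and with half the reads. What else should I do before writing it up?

First, redo the binning with a second database. All your checks used one reference, and genes it fails to capture look unexpressed at any depth. Changing the reference can remove a seasonal switch altogether.

Try PhyloDB, adding freshwater Cryptomonas transcriptomes if your species is missing. Note any sources shared with EukProt, since agreement would then mean less. Keep the search settings, model features, training scaler and completeness threshold unchanged. Take each month's majority call within each database and plot both series, giving months with insufficient data their own symbol. If only EukProt shows the switch, call it unresolved and compare the bins' contigs and detected features. Evidence on how often this happens is thin, so your own rerun is the test.

Next, total transcripts per million by KEGG pathway in each bin. After July, do photosynthesis and carbon fixation fall relative to digestion, fatty acid degradation and autophagy? Continued photosynthesis expression would leave mixotrophy open despite heterotrophic calls. If databases and pathways agree, write up a predicted shift. You would need ingestion measurements to confirm it.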